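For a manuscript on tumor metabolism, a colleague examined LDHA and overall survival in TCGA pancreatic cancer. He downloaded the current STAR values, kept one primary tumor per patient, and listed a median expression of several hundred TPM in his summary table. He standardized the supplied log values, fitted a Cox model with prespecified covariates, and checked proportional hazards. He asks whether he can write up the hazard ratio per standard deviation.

Yes, he can. The choice of quantification becomes a real concern for genes at around 1 TPM or less, where a few differently assigned reads can reorder patients and alter a survival result. Such genes call for matching models on two separately processed sources. LDHA is at several hundred TPM here, so its values rest on plentiful reads and that cause of instability is absent. His usual analysis is appropriate. He should report the estimate with its confidence interval, name the pipeline and release, and carry on with the manuscript.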